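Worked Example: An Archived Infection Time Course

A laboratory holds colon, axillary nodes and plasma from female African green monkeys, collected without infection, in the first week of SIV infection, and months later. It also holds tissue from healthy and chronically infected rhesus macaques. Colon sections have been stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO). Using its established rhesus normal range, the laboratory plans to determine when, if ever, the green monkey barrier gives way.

The normal range comes from a different species than the animals being judged. Healthy rhesus have virtually no MPO-positive cells in the colonic lamina propria. Healthy green monkeys have more MPO and more LPS, reaching levels found in some chronically infected rhesus, while keeping an intact epithelium and nearly LPS-free peripheral nodes. The planned analysis could therefore date barrier failure to before infection. Green monkey phagocytes may hold and tolerate LPS locally, although that explanation is untested.

The analysis should proceed as follows, with the first step having the greatest effect on the answer.

1. Build a separate reference for each species and tissue from uninfected animals. Assess later changes against the variation within that reference, and use the chronic rhesus samples as positive controls.
2. Image about 9–12 fields per animal at 200×. For LPS-core and MPO, take the mean of 100 × positive area / tissue area.
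3. Stain for claudin-3 and stitch three or four runs of epithelium at 100×. Trace them to obtain 100 × damaged length / total length.
4. Apply polyclonal anti-E. coli to the colon. Expect little signal in green monkeys, even beside abundant LPS.
5. Examine the axillary nodes with both microbial stains, which can be strong in chronically infected rhesus.
6. Test the interpretation against plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, paired within animals where possible.

In green monkeys, expect LPS to remain level and colonic MPO to rise briefly around days four to six. That passing rise does not establish failure, which requires increased staining accompanied by epithelial gaps and microbial products in distant nodes. A high, steady signal with neither indicates containment.

These expectations derive from adult males of Caribbean origin at a single facility. The laboratory should check them against its own uninfected females, stained in the same batch as the rhesus.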